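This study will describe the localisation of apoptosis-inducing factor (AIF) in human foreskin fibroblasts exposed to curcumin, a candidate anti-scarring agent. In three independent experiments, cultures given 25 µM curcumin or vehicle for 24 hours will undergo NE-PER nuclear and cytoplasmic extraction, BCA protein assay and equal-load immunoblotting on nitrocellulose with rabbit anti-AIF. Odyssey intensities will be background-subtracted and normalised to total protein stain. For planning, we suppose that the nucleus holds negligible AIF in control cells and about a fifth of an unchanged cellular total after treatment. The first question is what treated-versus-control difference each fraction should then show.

AIF normally resides in mitochondria, so the prediction depends on where their contents end up. NE-PER lyses cells with detergent before pelleting nuclei, which should release much of the mitochondrial AIF into the cytoplasmic extract. Incompletely solubilised mitochondria could nevertheless sediment with the nuclei.

As a rough illustration, 5% carryover would put 5% of cellular AIF in the control nuclear fraction and 24% in the treated one. Even 20% carryover would give 20% versus 36%. Similar carryover therefore compresses the fold change but would have to be extensive to hide the increase. Mimicking the whole shift would require treatment to redirect an extra fifth of the mitochondria into that fraction, which is less likely and can be checked with an inner-membrane marker such as COX IV.

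Equal loading also affects the apparent sizes. If nuclear extract holds roughly a fifth of recovered protein, a fifth of the AIF will produce a band about as intense as the treated cytoplasmic band, without implying that half has moved.

The nuclear fraction should thus show a clear rise from a faint control signal. The cytoplasmic fraction, which includes mitochondrial AIF, should fall to about 80% of control, a modest decline that three blots may not resolve convincingly.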